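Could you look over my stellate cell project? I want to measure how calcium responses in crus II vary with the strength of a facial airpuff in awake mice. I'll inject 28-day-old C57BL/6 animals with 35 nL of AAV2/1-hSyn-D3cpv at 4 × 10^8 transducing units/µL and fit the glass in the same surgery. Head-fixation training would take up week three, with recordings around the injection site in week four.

Move the recordings into the first week. Your stellate cells will be ready by days 3–4, and their useful period ends around day 6, with axonal blebbing and cell death to follow. The damage is known only by eye, and its cause is unresolved.

Split the surgery to gain time. Give 15% D-mannitol in PBS, 30 mL/kg intraperitoneally, 15 minutes before the virus, and fit the glass 24 hours later. Together these stretch imaging to roughly day 12.

Beforehand, try your batch undiluted and diluted tenfold, in two or three mice each. Collect stacks every 2–3 days from day 3 through day 31, watching for blebs and vanished cells. Your original calendar can stand if the full dose is harmless, or if the dilution is healthy and bright enough to use instead.

Failing that, I'd try this schedule, although it is unproven. Habituate before surgery, average about 40 awake trials per puff strength from day 4, and stop by day 10. Accept the recordings if cells respond and their axons remain smooth 2–3 days afterward.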